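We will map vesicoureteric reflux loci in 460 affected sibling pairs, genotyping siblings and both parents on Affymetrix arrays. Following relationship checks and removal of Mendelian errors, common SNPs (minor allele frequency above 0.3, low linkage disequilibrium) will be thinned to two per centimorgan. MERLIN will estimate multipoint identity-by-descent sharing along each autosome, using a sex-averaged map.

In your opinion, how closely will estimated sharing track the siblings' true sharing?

Let's draw one parent's two chromosomes and ask which copy each sibling received. The array only reports alleles, and siblings can match simply because an allele is common. With both parents typed, though, we can distinguish that from shared descent wherever transmission from a heterozygous parent is traceable.

Have we discarded too many markers? At these allele frequencies, each parent is heterozygous at roughly 42 to 50% of SNPs. Allowing for ambiguous transmissions, we get a useful marker roughly every one to two centimorgans per parent. Sharing through that parent switches only about once every 50 centimorgans, so we read each segment many times. Thinning would hurt if the gaps approached tens of centimorgans. Here it mainly blurs the exact crossover positions.

What else could create or hide sharing? A genotype error that passes Mendelian checks can mimic two close crossovers, but such errors should be sparse, and MERLIN's error detection can flag many. The sex-averaged map misstates maternal and paternal distances, but with complete parents and close markers, the genotypes largely determine the answer. If there were no reflux locus, we would see about 25%, 50% and 25% of pairs sharing zero, one and two alleles, with no appreciable upward bias.

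So we should track true sharing very closely, with information content of roughly 95% or better across most of the autosomes. We expect small dips at chromosome ends and array gaps, which MERLIN's information plot will show. Restoring the discarded SNPs would add little.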